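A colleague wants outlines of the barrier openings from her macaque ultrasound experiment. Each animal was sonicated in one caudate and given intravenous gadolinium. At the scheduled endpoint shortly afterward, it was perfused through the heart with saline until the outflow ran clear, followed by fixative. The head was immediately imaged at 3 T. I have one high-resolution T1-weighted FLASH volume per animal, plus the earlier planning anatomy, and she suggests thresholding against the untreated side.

These images arise because gadolinium crosses the opened barrier and shortens T1 in the tissue it reaches. In a living animal, it also remains in the blood, so vessels on FLASH can pass for leakage. There I would consider T1-SPACE to suppress flowing blood, testing it locally because reports are mixed.

These heads, however, were flushed before imaging. The intravascular agent has been washed out, and nothing is flowing, so flow suppression has nothing to offer. FLASH already supplies a fairly even background without MPRAGE's strong tissue contrast. Her suggestion is sound, and I'll proceed with it.

1. I'll inspect each volume for air bubbles and coil shading, and correct smooth intensity variation so that the hemispheres are comparable.
2. I'll register it to the planning anatomy and overlay the intended beam.
3. I'll mirror the target onto the untreated side and measure the mean and standard deviation there, separately for gray and white matter.
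4. I'll choose one threshold rule for every animal, starting with the matching reference mean plus three standard deviations.
5. I'll apply it along the complete trajectory, keeping detached patches and looking into the putamen, because an opening need not be one tidy spot.
6. I'll review the masks in three orientations and remove ventricles, choroid plexus and obvious artifacts.
7. I'll run the same rule over the control hemisphere, where it should select very little, and shift the cutoff modestly to see how stable the borders are.
8. I'll multiply the retained voxels by the voxel volume and export the outlines.

My report will list the times from injection to perfusion and to imaging, since the agent can diffuse or partly wash out of tissue. I'll describe the masks as the extent of retained enhancement, as a single image cannot provide a permeability value.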